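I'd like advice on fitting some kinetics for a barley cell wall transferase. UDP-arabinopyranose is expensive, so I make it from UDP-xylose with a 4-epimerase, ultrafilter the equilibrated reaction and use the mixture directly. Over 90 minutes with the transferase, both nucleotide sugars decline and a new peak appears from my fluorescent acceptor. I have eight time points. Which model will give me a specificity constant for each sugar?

What stands out is that two peaks fall while only one rises. Transferring two different sugars should make two products. Either yours comigrate, or epimerase came through the membrane and is refilling the one true donor from its partner. In that case, fitting the decay curves would assign a specificity constant to a sugar the transferase never uses.

Start by collecting the product, hydrolysing it and determining whether the added sugar is xylose, arabinose or both. Include an early sample.

Alongside this, add fresh UDP-xylose to ultrafiltrate without transferase and watch for 90 minutes. Drift back towards the equilibrium ratio reveals activity that an undisturbed mixture would hide. If you see it, remove the epimerase another way, check sugar recovery and test again.

Next, give the transferase untreated UDP-xylose and, separately, a little purified UDP-arabinopyranose. Check that neither turns into the other and that product matches donor loss, allowing for breakdown in a transferase-free blank.

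Base your assignments on those products. For now, you can say only that at least one of the sugars is used.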